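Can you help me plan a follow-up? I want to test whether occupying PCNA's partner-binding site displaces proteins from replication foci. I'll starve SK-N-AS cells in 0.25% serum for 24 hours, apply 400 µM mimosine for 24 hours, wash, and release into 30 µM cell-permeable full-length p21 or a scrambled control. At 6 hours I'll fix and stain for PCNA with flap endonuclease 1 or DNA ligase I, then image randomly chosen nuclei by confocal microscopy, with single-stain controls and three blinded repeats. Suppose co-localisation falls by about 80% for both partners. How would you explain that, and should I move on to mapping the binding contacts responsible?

The likeliest explanation is that many p21-treated cells never got properly into S phase, so I would hold off on mapping contacts.

Full-length p21 binds PCNA through its C-terminus, but its N-terminus potently inhibits cyclin E/CDK2 and cyclin A/CDK2. Mimosine holds cells around the G1/S boundary, so you would be adding a CDK inhibitor just when they need that activity to fire origins. At 6 hours, scrambled controls should be replicating, while treated cells would have few replication foci. Randomly chosen nuclei could then show an 80% fall for both partners without any displacement. Blinding and single-stain controls cannot separate these explanations.

Instead, release the cells first, mark those in S phase with a short EdU pulse, and then treat briefly with a p21 PIP-box peptide lacking the CDK-inhibitory region. Compare it with a PCNA-binding-defective version. Pre-extract soluble protein and measure each partner relative to PCNA in EdU-positive nuclei. If the partners leave while PCNA foci persist, and only with the binding-competent peptide, mapping is worthwhile.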